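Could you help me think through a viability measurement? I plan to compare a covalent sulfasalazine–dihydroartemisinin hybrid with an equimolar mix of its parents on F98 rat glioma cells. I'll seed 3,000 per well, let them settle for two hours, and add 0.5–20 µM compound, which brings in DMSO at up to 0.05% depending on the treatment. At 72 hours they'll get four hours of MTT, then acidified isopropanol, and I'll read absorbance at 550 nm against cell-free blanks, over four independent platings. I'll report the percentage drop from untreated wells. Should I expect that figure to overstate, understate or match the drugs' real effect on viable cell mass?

Because your reference wells are untreated, any effect of DMSO gets counted as drug effect. To matter, it would have to suppress growth by several percent or more. Your maximum is 0.05%, whereas trouble in robust lines like F98 generally begins at roughly 0.5–1%. Any effect should be lost in ordinary well-to-well scatter, even with the solvent varying between treatments. A top-dose vehicle well would document that, but I wouldn't expect it to change your figures.

I'd also consider whether the compounds distort the readout. Sulfasalazine is coloured, but it absorbs mainly in the near ultraviolet and blue, and should contribute very little at 550 nm at these concentrations in acidified isopropanol. Neither parent is a strong direct reductant of MTT. Dihydroartemisinin can stress mitochondria and alter formazan production per cell, but after 72 hours, differences in growth and survival should dominate wherever there is a substantial response. A small gap between hybrid and mixture would be more sensitive to this than the overall dose response.

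Finally, crowded controls could level off and make inhibition look smaller. Assuming a 96-well plate and a doubling time of roughly a day or slightly less, 3,000 cells become a few tens of thousands. That approaches confluence only at the end, so I'd expect slight compression at most. A look at the control wells before adding MTT will tell you if yours grow faster.

You should expect the percentage drop to match the real effect on viable cell mass to a good approximation, and the comparison of hybrid with mixture is reasonable as planned. Match each hybrid concentration with that same concentration of each parent, and describe the result as reduced viable mass relative to untreated cells, since it combines slower growth with cell death.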